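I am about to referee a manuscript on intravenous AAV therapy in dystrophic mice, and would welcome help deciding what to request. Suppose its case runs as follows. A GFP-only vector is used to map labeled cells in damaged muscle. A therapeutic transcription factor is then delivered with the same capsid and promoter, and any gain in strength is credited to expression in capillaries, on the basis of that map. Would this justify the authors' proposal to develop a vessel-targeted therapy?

That proposal depends on where the therapeutic vector is expressed, and the map describes a different vector. Sharing a capsid and promoter does not ensure shared labeling. In mouse brain one week after stroke, intravenous PHP.eB gives a labeled population that is about half endothelial when it carries GFP alone, but about 1% endothelial when it carries NeuroD1-GFP. The cargo perhaps alters endothelial gene expression and frees vector that injury has trapped there. Dystrophic muscle need not behave like infarcted brain, but systemic delivery to damaged tissue is reason enough to ask.

I would build the report in this order.

1. List each claim about cell targeting and identify which construct supports it. Point out those resting on the reporter alone.

2. Request separate groups of about three dystrophic mice for each vector, matching the age, dose and route of the efficacy experiment. Add healthy mice given the reporter to show the contribution of disease.

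3. Ask for tissue at day 7 and at the strength endpoint, ideally with day 3 as well, since labeling can shift over time.

4. Have the authors stain comparably damaged regions for GFP, the therapeutic protein, CD31 and a muscle fiber marker. They should report the endothelial share of labeled cells for each animal and vector.

5. If capillaries look negative with the therapeutic vector, suggest isolating endothelium without regard to fluorescence and assaying cargo RNA. Weak labeling alone does not exclude expression.

6. Ask them to rewrite the interpretation around the therapeutic vector's own distribution. Capillary expression would make a vascular mechanism plausible, while a causal claim would need a further test, such as restricting expression to endothelium.

Recommend major revision, with the comparison in dystrophic mice as a condition for keeping the vessel-targeting proposal.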